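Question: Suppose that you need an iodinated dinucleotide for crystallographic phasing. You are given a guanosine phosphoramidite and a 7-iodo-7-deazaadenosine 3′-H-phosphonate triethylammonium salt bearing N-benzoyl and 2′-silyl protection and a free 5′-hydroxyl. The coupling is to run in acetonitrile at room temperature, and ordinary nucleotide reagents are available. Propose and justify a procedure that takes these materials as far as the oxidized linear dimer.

Model answer: The substrate is supplied one stage further along than usual, which invites starting the standard method at its second operation. However, consecutive operations in one flask are often linked by more than the intended transformation. The first may alter solubility or leave behind something that the second uses.

Here the apparently unnecessary operation is detritylation. Simply adding an activator leaves a salt that barely dissolves in acetonitrile, and the resulting poor coupling could be misread as inadequate activation. Dichloroacetic acid and pyridine should be used even with no DMT present, since the treated material dissolves better and couples unaided. Residual pyridinium dichloroacetate is probably the activator.

Dissolve the salt in dichloromethane at 12 mL per mmol. Add an equal volume of 6% dichloroacetic acid in dichloromethane and 10 equivalents of water. After 10 minutes, add 18 equivalents of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile. Avoid washing or chromatography, which could remove the pyridinium salt. Verify dissolution at 0.4 M, add 1.3 equivalents of amidite to reach 0.1 M, and stir for 10 minutes. Finally, oxidize for 30 minutes with 3 equivalents of tert-butyl hydroperoxide.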